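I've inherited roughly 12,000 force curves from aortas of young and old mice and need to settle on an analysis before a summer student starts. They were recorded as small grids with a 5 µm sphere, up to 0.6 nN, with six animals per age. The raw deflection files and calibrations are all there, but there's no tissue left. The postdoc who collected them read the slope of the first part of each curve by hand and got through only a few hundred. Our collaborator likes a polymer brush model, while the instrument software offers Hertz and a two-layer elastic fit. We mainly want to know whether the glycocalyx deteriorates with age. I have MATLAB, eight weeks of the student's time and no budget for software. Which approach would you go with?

I'd use the brush model, automated in MATLAB, but sort the curves into covered and bare sites before interpreting the fits. It estimates coat length separately from cell stiffness, which may also change with age. Hertz lumps them together, and a two-layer fit tends to trade thickness against modulus. However, excised aorta is often patchy, and the model misreads bare cells that stiffen with depth as a short brush on a stiff cell. Pooling makes lost coverage look like thinning.

Before the student starts, try several hundred curves drawn from all twelve mice. Use baseline-corrected approach curves, and confirm whether 5 µm is the diameter or radius. Fit Hertz near contact, and again from roughly 0.35 to 0.6 nN with the contact position free. Use the deep fit to subtract the cell's deformation, and fit the exponential brush law at separations of 0.2 to 0.9 of the brush length.

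Then fit a two-component Gaussian mixture to log length and log deep modulus, with many random starts. Long and soft means covered, while short and stiff means no detectable brush. The algorithm always returns two clusters, so check that they are distinct and map as patches.

Keep curves without a modulus plateau, since discarding them could remove the very loss you're looking for. If even covered sites' moduli drift as you move the lower fitting limit, 0.6 nN may not compress the coat enough. Then make your main measure the tip travel between two fixed forces, say 30 and 150 pN, both well above the noise. This automates the postdoc's approach, although it includes some cell deformation. Keep the two-layer fit as a cross-check on a subset.

Allow two weeks for importing and rejection rules, two for validation against the hand readings, two for the full run and two for writing up. Hide the ages until the settings are frozen.

For each mouse, report the covered fraction, length from covered sites only, cell modulus (deep fit for covered sites, shallow for bare) and rejection rate. Look at histograms before averaging lengths and moduli logarithmically, compare six animals with six, and check that age isn't confounded with probe or recording date. Unless the files include an enzyme control, describe any difference as a change in the soft surface layer, consistent with glycocalyx loss.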